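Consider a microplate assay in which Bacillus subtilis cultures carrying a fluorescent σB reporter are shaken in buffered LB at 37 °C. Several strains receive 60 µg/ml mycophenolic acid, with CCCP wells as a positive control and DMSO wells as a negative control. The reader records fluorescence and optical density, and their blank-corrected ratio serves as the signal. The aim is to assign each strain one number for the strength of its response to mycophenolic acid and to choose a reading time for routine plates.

A reporter reading reflects both the size of a response and how far it has progressed. For a sustained response, write S(t) = B + A × f(t), where B is baseline, A is amplitude, and f rises from zero to one.

It follows that S(t) − B estimates A only when f is near one. Earlier, a slower strain is indistinguishable from a weaker one.

The function f depends on the stressor. In a mother machine, mycophenolic acid brings it to one half at roughly 190 minutes and then holds it high. CCCP gets halfway in roughly 20 minutes and subsequently declines. Reading when the positive control peaks therefore captures very little of A, and even a three-hour reading loses about half.

Bulk cultures are also slow, but their exact timing must be measured. Read every ten minutes for at least ten hours and estimate f = (S − B)/(maximum − B). Average four to six readings where every responding strain stays above about 0.9, then subtract B. Start dilute and watch the DMSO wells, because stationary phase also induces σB.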